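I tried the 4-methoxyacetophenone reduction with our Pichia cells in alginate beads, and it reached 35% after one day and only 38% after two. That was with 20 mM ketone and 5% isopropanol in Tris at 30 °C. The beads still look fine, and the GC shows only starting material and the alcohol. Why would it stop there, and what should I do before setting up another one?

My best bet is that you've reached equilibrium. The methoxy group stabilizes the ketone, making it unfavourable to reduce, and the acetone formed from isopropanol drives the reverse reaction. The other main candidates are loss of activity or cofactor, which intact beads won't reveal, and product inhibition.

Before starting again, divide the existing beads and liquid among three overnight vials:

- Give the used beads fresh ketone and medium. If they work again, the cells are fine, which points to equilibrium or inhibition.
- Give the old liquid fresh beads. If conversion climbs well past 38%, the original cells were spent, so use more cells, less isopropanol and about 50 mM glucose for cofactor recycling.
- Raise the isopropanol to 10% in an otherwise unchanged portion. A rise supports equilibrium. If nothing changes despite active beads, suspect product inhibition.

For equilibrium, I'd run the next one at 10 mM ketone with 10% isopropanol, if the cells tolerate it, and remove acetone with a gentle air sweep, topping up the isopropanol. For inhibition, add an adsorbent such as XAD-4 resin and extract it afterwards.

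Extract a few beads along with your next GC sample, too, since they can retain both compounds and skew the apparent conversion. Check the ee as well, because it can erode near equilibrium.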